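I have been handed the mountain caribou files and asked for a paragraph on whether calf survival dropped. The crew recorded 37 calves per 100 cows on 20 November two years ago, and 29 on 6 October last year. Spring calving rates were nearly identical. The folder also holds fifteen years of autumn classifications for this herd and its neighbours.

Ordinarily I would call this a drop, since November's calves had longer to die, but that assumes equally representative sightings. Mothers may rejoin conspicuous groups late, making October look poor. That explanation is untested, so I will estimate the date effect from our archive, fitting ratio against day and year with random herd intercepts, separately for growth and decline. I will subtract 45 times the daily slope from November's ratio, repeat at both confidence limits, and include sampling error. I can claim a drop only if the gap survives all that.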